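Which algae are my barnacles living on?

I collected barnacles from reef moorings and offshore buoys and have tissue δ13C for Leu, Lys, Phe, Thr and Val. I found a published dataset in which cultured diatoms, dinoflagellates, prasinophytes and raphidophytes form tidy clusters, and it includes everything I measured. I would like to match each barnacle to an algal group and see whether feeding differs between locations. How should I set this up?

Try to get isoleucine measured first. It is tempting to cut the reference table down to your five columns, but tidy clusters belong to the panel that produced them. On your five, expect diatoms and prasinophytes to overlap, and those may be precisely your reef and offshore sources. Five can be enough, though: Ile, Leu, Phe, Thr and Val separate all four groups without Lys. This comes from one library, and the overlap has no published error rate there, so verify it as follows.

1. Assemble all six amino acids for the cultures, and ask your lab whether barnacle Ile can be recovered or rerun.
2. For every culture and barnacle, subtract that sample's panel mean from each value, using the same panel throughout. Then remove one column. This loses nothing because centred values sum to zero, whereas never measuring Ile does lose information.
3. Run linear discriminant analysis on the cultures with six amino acids, then with your five, recalculating the means. Compare the leave-one-out confusion matrices, especially the diatom and prasinophyte cells. Two well-classified groups can prop up the overall score while the others merge.
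4. If they merge and Ile is unobtainable, report them as one source. If you need that distinction, skip assignment and compare individual centred amino acids between locations. Reef consumers tend to show higher Phe and lower Thr and Lys, while Leu and Val are inconsistent. Check whether that holds for barnacles.
5. If you mainly want to identify feeding habitat, train on barnacles from known habitats and add Phe and Lys δ15N, cross-validating to see whether it helps. Avoid relying on nitrogen alone, since both reef and deep sources can be elevated.
6. Examine each barnacle's distance from the culture clusters. Your references lack cyanobacteria, and the model always picks one of its known classes. A label tells you what a barnacle resembles, without giving diet percentages.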